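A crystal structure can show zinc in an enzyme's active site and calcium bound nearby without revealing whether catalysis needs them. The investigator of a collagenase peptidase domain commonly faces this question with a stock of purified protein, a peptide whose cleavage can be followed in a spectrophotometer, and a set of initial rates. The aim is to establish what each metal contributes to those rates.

First choose a chelator whose effect can be undone. For the collagenase T peptidase domain, that means EDTA. Although 1,10-phenanthroline seems milder because it spares calcium, overnight exposure removes about half the activity, and no combination of zinc and calcium restores it. Such a failure is no evidence against zinc dependence.

Incubate the protein overnight at 4 °C in 10 mM EDTA, with a parallel mock. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Supply each preparation with no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both for 30 minutes in the cold. Follow FALGPA cleavage at 345 nm and 25 °C in matching buffers, taking the fully supplemented mock as 100%.

Single metals do little, whereas the pair raises activity roughly fourfold. The stripped enzyme remains appreciably active, possibly because a closed conformation shields some metal. For the lowest baseline, include 1 mM EDTA in a separate assay instead of stripping repeatedly.

This pattern is not seen in every laboratory and is not established for full-length enzymes or collagen. Check it by piloting both chelators with all four additions.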